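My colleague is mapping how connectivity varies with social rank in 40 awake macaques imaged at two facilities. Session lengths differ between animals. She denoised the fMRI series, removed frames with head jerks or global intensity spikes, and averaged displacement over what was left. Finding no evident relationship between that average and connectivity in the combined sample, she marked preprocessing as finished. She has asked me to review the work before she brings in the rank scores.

The work is not ready for sign-off. Her average leaves out the largest jerks and carries no record of frames lost to intensity spikes. A heavily censored monkey can look calm by that measure yet have noisy or biased connectivity. The essential addition is a direct test of data loss.

1. Tabulate each animal's mean displacement over retained frames, count of removed frames and proportion retained.

2. Choose a fixed random set of grey matter voxels, say 1,000, and correlate all their pairwise connections with each measure across animals. Do this separately at each facility, since facility differences can confound the combined result.

3. Permute each measure among that facility's animals repeatedly to generate null correlations. Overlap is the integral of the smaller of the observed and null densities. The target is above 95% for every measure.

4. On any failure, reconsider the denoising and view each animal's connectivity histogram, which should peak near zero with a slightly positive mean. Drop corrupted scans, irreparable normalisation failures and extreme outliers. Using the sample's quartiles and interquartile range (IQR), extreme means motion above Q3 + 3 × IQR or proportion retained below Q1 − 3 × IQR. Counts would unfairly penalise the longer sessions.

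5. Repeat all three tests. If a shortfall remains, consider removing animals singly, lowest proportion retained first, and stop when everything passes. If that would cost many animals, change the denoising instead.

6. Fix these decisions before opening the rank scores, and report every overlap before and after exclusions.

The target is conventional, and its support comes from a single human pipeline, so she should inspect the density plots as well. Exclusions made to reach it also make a pass less independent. Passing suggests little widespread linear association with these measures, but does not establish that any particular link with rank is unbiased.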